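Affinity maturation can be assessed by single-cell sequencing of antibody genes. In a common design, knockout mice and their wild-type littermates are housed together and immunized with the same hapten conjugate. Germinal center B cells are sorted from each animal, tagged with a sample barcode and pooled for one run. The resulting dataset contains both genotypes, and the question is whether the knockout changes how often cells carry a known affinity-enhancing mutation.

A hasty report could assign a difference to the knockout when the wild-type cells had actually changed, but that error requires the two to influence each other during the response. It can arise in mixed chimeras and co-transfers, where they compete for the same T cell help. In this design, each population underwent selection in its own animal. Pooling after sorting cannot alter mutations already acquired, so the direct comparison is appropriate and control mixes are unnecessary.

Assign cells to mice by barcode, discarding doublets and ambiguous calls. For each mouse, divide the number of cells carrying the mutation by the number that use the relevant variable gene and have readable sequence at that position. Plot these frequencies by genotype. Estimate knockout minus wild type with a confidence interval, taking mice as replicates and experiments as blocks.

Report the difference as the effect of the deletion in the whole animal. If other cell types also lack the gene, this comparison alone does not locate its action in B cells.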